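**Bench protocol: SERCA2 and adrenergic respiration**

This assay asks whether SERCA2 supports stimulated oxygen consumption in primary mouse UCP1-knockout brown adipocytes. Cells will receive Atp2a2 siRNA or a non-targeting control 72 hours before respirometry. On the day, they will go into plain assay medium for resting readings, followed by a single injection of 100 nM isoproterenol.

No inhibitor precedes the agonist here. Thapsigargin pretreatment raises these cells' resting respiration and makes the increment look blunted, but this siRNA design has only one baseline to subtract.

1. **Confirm that SERCA2 expression fell,** because a failed knockdown tests nothing.
2. **Record resting and peak rates in each well,** so that every response has its own reference.
3. **Subtract resting from peak as usual,** since isoproterenol is the only addition between them.
4. **Compare the increments between siRNA groups,** and report the difference as the effect of SERCA2 knockdown.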